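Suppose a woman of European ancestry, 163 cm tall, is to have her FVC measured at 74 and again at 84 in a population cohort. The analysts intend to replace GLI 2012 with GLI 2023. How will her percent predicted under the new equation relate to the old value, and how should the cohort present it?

Percent predicted is P = 100V/R, for measured volume V and reference prediction R. Switching leaves V unchanged, so P(new) = P(old) × R(old)/R(new).

An average cannot exceed its inputs, but GLI 2023 is refitted. Its predicted FVC declines more slowly in late life, passing every GLI 2012 group near 78 for her. Switching thus raises her percentage at 74 and lowers it at 84.

Calculate this ratio across the cohort's ages, sexes and heights before switching. Then present GLI 2023 alongside GLI 2012 Other, the four-group average that retains the 2012 trajectory.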